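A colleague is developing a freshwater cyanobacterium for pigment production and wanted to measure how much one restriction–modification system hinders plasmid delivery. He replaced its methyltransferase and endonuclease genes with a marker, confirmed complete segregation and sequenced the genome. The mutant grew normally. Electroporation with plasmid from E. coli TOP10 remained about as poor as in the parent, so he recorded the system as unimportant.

Repeat the measurement with a mutant lacking only endonuclease activity, and divide its efficiency by the parent's using unprotected plasmid. Removing the methyltransferase too may have unsilenced a methylation-dependent nuclease that now blocks the TOP10 DNA instead. That requires neither a further mutation nor a growth defect, so his checks cannot exclude it.

Also give the existing mutant plasmid isolated from itself and from the parent. If parental plasmid fares much worse, and restoring the methyltransferase selectively rescues it, a second barrier is likely. For now, his record should say that the system's contribution is undetermined.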